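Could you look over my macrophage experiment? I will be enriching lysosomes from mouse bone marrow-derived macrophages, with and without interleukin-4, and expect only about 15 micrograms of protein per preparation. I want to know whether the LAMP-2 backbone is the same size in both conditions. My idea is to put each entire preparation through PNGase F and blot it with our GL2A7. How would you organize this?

Hold back those preparations until you have tried the digest and antibody on spare macrophage lysate. In mouse fibroblasts, PNGase F leaves GL2A7 with a blank lane where the LAMP-2 core should be. Experience varies among laboratories, and your cells are different, but the same outcome would consume your samples without giving you a size.

Denature the spare lysate and incubate two equal portions side by side, leaving the enzyme out of one. Blot both with GL2A7 and with C54H11, which still recognizes LAMP-1 after digestion. You need mature LAMP-2 in the enzyme-free portion and a lowered LAMP-1 band in the digest. Without those, sort out the procedure first.

A GL2A7 band around 40-50 kDa clears you to proceed. Should it be absent despite good controls, try an antibody validated on deglycosylated mouse LAMP-2, preferably against your isoform's cytoplasmic tail. Test that too, since it may not help if digestion causes loss of the protein itself.

Spend the lysosomes only when an antibody shows the core, and reserve part of each preparation for a mock.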